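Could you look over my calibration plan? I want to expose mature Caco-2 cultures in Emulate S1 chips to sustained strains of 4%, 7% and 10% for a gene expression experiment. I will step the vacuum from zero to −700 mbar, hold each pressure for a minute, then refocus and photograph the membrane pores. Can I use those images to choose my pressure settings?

Yes, you can. Timing matters when you want to detect the epithelium mechanically, because it can slow recoil without measurably changing steady stretch. Labs disagree on that effect, so anyone using it should check it against a cell-free baseline.

Your photographs come a minute after each step, long after a response lasting about a second has settled. Static stretch is exactly the quantity you need. Calculate strain as the change in pore spacing divided by resting spacing, plot it against pressure, confirm linearity, and read your three settings from the fitted line.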